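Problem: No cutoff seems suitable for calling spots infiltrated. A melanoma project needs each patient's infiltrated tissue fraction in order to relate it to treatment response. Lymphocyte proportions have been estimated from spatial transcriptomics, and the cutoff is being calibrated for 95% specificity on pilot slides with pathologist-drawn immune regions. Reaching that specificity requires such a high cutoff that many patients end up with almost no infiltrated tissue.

Possible cause: Specificity is being calculated on everything outside the drawings, which may include whole infiltrates the annotator skipped. Correct detections then count as errors, pushing the cutoff upward and shrinking patients' infiltrated fractions.

Check: Across all pilot slides, pick unmarked spots with estimates more than 1.5 interquartile ranges above their slide's upper quartile. Combine them with an equally large random sample and some spots from drawn regions. Have a second pathologist assign infiltration grades of 1 to 3 to shuffled, spot-sized crops, blind to estimates and group. Compare picked and random spots with a one-sided rank-sum test. Higher grades that resemble the drawn regions point to incomplete annotation. Grades like the random sample point to real false positives.

Remedy: Using a positive grade chosen in advance, correct only the reviewed spots. Calibrate under the original labels, the corrected labels, and with disputed spots left out, then carry each cutoff through to the response analysis. Treat any conclusion that changes as unsettled. This review can overlook infiltrates that the estimates also missed, so use a marker stain where tissue permits.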